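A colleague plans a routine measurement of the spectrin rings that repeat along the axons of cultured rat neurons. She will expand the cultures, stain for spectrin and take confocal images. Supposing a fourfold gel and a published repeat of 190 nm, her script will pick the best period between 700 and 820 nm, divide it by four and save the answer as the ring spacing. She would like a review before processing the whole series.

Predicting a period from the gel factor and searching close to it is common practice, but it builds the expected answer into the result. This script can only return values between 175 and 205 nm, whatever the axons contain. The final division then repeats the assumption that the rings expand exactly as the gel does.

That assumption is unsafe. In procyclic Trypanosoma brucei expanded with formaldehyde/acrylamide U-ExM, corset microtubules near the coverslip sit about a quarter farther apart than electron microscopy and the gel factor predict, while cell length and axoneme diameter scale properly. This does not tell us how spectrin behaves, so she should presume neither a match to her gel nor a 25% excess. Measuring directly costs little and works in either case.

The main revision is to remove the 700–820 nm limits until she has seen where the signal lies. She should measure the factor of each gel, then acquire stacks with starting settings of 50–100 nm pixels and 100 nm z-steps. From these she should average-project about ten stretches of axon running parallel to the image plane. Each projection gets a Fourier transform, which she should view in full to select the strongest band of periodic signal. One divided by that band's spatial frequency is the ring period.

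To confirm the choice, she should make two inverse transforms, one from the band alone and one from the spectrum with the band removed. Most of the ring pattern should appear in the first image and not in the second.

The output also needs changing. A native spacing would require an independent reference for the rings themselves, which neither the gel's diameter nor another cellular structure supplies. I recommend that she reset the window around the confirmed band, delete the division by four, and process the series to give expanded periods listed beside their gel factors.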